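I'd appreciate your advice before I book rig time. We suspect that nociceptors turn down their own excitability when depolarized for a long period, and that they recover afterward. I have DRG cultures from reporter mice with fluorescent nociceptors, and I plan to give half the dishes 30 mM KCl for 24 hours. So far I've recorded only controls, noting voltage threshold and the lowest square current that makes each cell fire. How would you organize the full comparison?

The most valuable change is to pair your square pulses with slow ramps in every recording. A neuron that has lost sodium current may still produce an onset spike when pushed abruptly, leaving both of your present measures unchanged. Gradual depolarization gives channels time to inactivate, which is the likely, though unproven, reason it is more revealing. Step rheobase can rise in labeled nociceptors, so keep measuring it, but a flat value cannot rule out adaptation.

1. Patch during the first hour after removing KCl. Take resting potential and input resistance before bringing the cell to −60 mV.
2. Inject ramps whose peaks grow by 10 pA per sweep, stopping at dependable firing or 1 nA. Make them all 1 s long, as the rate of rise affects the answer. Verify beforehand that most untreated cells fire within this range.
3. Determine step rheobase using 1 s pulses spaced by 10 pA.
4. Carry on past the first spike. Count action potentials at rheobase and at double, triple and quadruple that amount, since weaker drive may not distinguish the groups.
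5. Log every ramp failure. If the cell still fires to a step, usually once, you are seeing accommodation in a viable recording.
6. Base your conclusion on ramp rheobase and the percentage of ramp responders, testing the latter with Fisher's exact test. Enter failures as censored at 1 nA. Excluding them removes the least excitable cells and shrinks the effect, so analyze responders alone only as a follow-up.
7. Sort step responses into single, repetitive and delayed patterns, the last defined by a wait of 100 ms or more at rheobase. Look for more single spikers, and for a shorter half-width and fall time in the first spike.
8. For recovery, return some treated dishes to normal medium for 24 hours, then repeat everything against controls cultured equally long.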